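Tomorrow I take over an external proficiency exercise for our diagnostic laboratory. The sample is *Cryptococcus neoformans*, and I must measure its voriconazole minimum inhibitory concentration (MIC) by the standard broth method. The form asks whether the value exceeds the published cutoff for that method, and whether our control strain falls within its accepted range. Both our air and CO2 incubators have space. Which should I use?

A hasty switch to CO2 could put this isolate on the wrong side of the cutoff, because CO2 makes *C. neoformans* more susceptible to triazoles such as voriconazole. I would want plates in both atmospheres if I were deciding whether to abandon a promising compound, since air hides the activity of MBX-7591 against this yeast. Here I am comparing results with a cutoff and a control range, and both are defined in air. I'll incubate the sample and control strain in air as usual and submit those MICs.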